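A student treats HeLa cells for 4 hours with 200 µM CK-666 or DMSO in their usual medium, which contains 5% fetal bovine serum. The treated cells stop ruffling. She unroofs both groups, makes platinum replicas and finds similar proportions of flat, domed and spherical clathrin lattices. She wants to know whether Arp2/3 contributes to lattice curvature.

**Can she rule out a contribution?**

She cannot. Plenty of branched actin withstands CK-666 in 2–10% serum, even when the cell edge responds.

**How should she repeat the experiment?**

She should give cells about 18 hours in 0.1% serum, then 4 hours of 200 µM drug at that same serum level. Her DMSO controls need identical starvation, which itself enlarges flat lattices.

**What must she establish before interpreting shapes?**

She must count the lattices contacting branched actin in each group's micrographs. Controls should retain such networks, while most treated lattices should lack them.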